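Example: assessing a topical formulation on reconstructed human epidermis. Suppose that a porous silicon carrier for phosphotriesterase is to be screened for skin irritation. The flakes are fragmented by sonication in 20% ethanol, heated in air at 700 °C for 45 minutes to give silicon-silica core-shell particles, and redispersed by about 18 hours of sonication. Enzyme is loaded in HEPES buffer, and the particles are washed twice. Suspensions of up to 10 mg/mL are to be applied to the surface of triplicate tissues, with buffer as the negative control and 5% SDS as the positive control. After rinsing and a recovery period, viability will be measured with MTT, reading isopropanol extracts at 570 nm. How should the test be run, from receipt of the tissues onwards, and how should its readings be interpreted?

My first thought is that elemental silicon can reduce MTT, which could make dead tissue look alive. Here, though, heating at 700 °C removes the reactive surface hydrides and grows a silica shell. Long sonication might expose some core, but those surfaces tend to reoxidise in water. The particles also sit on the stratum corneum and are rinsed away long before MTT is supplied from below. To lift a tissue from 30% viability past 50%, the residue would have to generate a fifth of a healthy tissue's signal, which seems unlikely. I'd do the standard cell-free MTT check at 10 mg/mL, adding treated and untreated freeze-killed tissues for correction only if it turns purple.

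Retained particles could also add absorbance, but little should reach the extract, and I can spin it down if it looks cloudy.

On receipt, I'd inspect the tissues, transfer them to medium and equilibrate them overnight at 37 °C in 5% carbon dioxide. I'd then apply freshly mixed suspensions, buffer and SDS according to the model's protocol. For EpiDerm, that means 30 µL for 60 minutes, thorough rinsing, and about 42 hours of recovery with a medium change. Next come three hours in 1 mg/mL MTT, at least two hours of isopropanol extraction, and reading at 570 nm against isopropanol blanks.

I'd express each blank-corrected reading as a percentage of the buffer mean, accepting the run if buffer absorbance is within the supplier's range, SDS viability is at most 20%, and triplicate standard deviations are at most 18 percentage points. Mean viability above 50% indicates a non-irritant, while 50% or less indicates irritation, with a separate test needed to exclude corrosion. I expect values near the buffer control, and would take them as showing no acute irritation at up to 10 mg/mL.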